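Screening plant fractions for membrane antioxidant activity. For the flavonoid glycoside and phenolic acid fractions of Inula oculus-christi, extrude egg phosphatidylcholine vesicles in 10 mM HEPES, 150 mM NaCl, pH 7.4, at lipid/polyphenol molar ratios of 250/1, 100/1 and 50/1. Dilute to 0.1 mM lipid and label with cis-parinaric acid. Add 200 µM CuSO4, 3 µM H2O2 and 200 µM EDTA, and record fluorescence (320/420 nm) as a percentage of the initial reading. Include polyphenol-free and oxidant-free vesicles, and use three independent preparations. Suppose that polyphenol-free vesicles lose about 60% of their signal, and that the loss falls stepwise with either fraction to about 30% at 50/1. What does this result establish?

At 0.1 mM lipid, the three ratios correspond to 0.4, 1 and 2 µM polyphenol, and these amounts set the scale for any alternative explanation.

Optical interference deserves consideration because both fractions absorb near 320 nm, and some phenolic acids emit near 420 nm. With a rough extinction coefficient of 20,000 per molar per centimetre, 2 µM gives an absorbance of 0.04, attenuating excitation by about 5% at the cuvette centre. Constant attenuation or quenching cancels on normalization, and bleaching of the absorber could restore only a few percent. To turn a 60% loss into 30%, stable background fluorescence would have to supply half the initial signal. That is unlikely for these weak emitters beside membrane-bound parinaric acid at ordinary labelling levels, especially for both fractions. Unlabelled vesicles containing polyphenol and oxidant would confirm its size.

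The polyphenols might instead disable the initiating system. However, 2 µM cannot sequester 200 µM copper or compete well with equimolar EDTA, although binding of a small unchelated pool could contribute. The 3 µM peroxide is comparable to the polyphenol concentration, but their direct reaction is slow, and copper with catechols can generate peroxide as well as consume it. Trapping aqueous hydroxyl radicals is also implausible, since HEPES is in at least 5,000-fold excess. By comparison, up to one polyphenol per 50 lipids is an ample supply for intercepting lipid radicals, even if only part associates with the bilayer. The stepwise response is consistent with that.

Provided the oxidant-free vesicles remain reasonably stable, the result establishes that both fractions protect a membrane-embedded probe against copper/peroxide-driven oxidation in a dose-dependent way, roughly halving its loss at 50/1. This is a valid positive screen for membrane antioxidant activity. It does not identify the active compounds, locate them within the bilayer, or separate radical trapping from some contribution at the initiation step.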